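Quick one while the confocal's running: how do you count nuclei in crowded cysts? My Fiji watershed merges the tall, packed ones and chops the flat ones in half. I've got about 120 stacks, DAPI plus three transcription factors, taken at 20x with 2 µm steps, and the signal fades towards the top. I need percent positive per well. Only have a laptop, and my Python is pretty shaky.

I'd replace watershed with Cellpose, which copes much better with mixed shapes and has a graphical interface, and count in 2D on a few planes per stack. You only need a percentage, and full 3D segmentation with 2 µm steps would be slow and unreliable on a laptop.

Use a recorded Fiji macro to export planes about 15 to 20 µm apart, so that you rarely hit a nucleus twice. Avoid maximum projections, which merge neighbours. Run Cellpose on DAPI alone, correct five to ten crops covering tall, flat and dim nuclei, and train on those. The smaller Cellpose 3 models, nuclei or cyto3, suit a laptop best. The BIOP Fiji wrapper can then run the batch overnight, and MorphoLibJ will measure each channel within the labels.

For the fading, subtract background and divide each marker by that nucleus's DAPI intensity, measuring on unenhanced images. Channels fade differently, so plot the ratios against depth. If the negatives drift, set thresholds by depth band, and exclude depths where positives and negatives no longer separate, using the same rule throughout. Sum positive and total nuclei across each well before dividing.

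Before running all 120, hand-count about five fresh crops and check that the percentages agree within a few points, or more tightly if positives are rare. Sections oversample nuclei that are long in z, so report the result as a percentage of nuclear profiles, and take care when comparing mostly flat with mostly columnar cysts.

If installation becomes a fight, QuPath with its StarDist or InstanSeg extension needs no Python and makes three-marker classification easy, though StarDist can struggle with very flat nuclei. If you later need absolute counts per cyst, use 3D Cellpose on a Colab GPU. While you're still at the confocal, take a negative control stack at identical settings to help set those thresholds.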